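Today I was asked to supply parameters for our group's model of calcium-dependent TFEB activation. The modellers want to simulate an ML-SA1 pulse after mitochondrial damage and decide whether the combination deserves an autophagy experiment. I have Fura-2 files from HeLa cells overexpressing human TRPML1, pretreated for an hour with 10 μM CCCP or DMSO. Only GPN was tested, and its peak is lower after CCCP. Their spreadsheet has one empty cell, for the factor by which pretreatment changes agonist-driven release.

If I enter the GPN ratio, I could send the whole simulation in the wrong direction. Release goes roughly as channel number × open probability × driving force, and GPN speaks only to the last term, indirectly. CCCP generates ROS, which persistently increase TRPML1 opening. That can both lower the store and enlarge the agonist response, even with overexpression. Hypothetically, tripled opening at half the driving force gives 1.5 times the release. My provisional factor is therefore above one, and the model needs separate terms for gating and content.

To get defensible values, I will do the following.

1. I will find an ML-SA1 dose that leaves headroom, then apply it and GPN to separate sister coverslips. Ca²⁺-free solution with 1 mM EGTA will exclude influx.
2. I will subtract baselines and divide each CCCP peak by its DMSO counterpart. The modellers should fit these as peak ratios, since clearance also shapes them.
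3. I will interpret the pair. GPN down with agonist up suggests a sensitized channel leaking continuously. Both down suggests depletion, possibly masking sensitization. Agonist alone down suggests fewer or inhibited channels.
4. I will request whole-endolysosome recordings, where the pipette sets the lumen. Basal current should grow in this line. At endogenous expression, I would look for larger agonist-evoked current.
5. I will include 5 mM N-acetylcysteine and, separately, oxidant-insensitive zebrafish TRPML1.1. Each should largely remove the basal increase, though these controls are established for currents rather than Fura-2 peaks. Blocking oxidant-activated channels may take 50 μM ML-SI3.
6. I will check acute CCCP application and lysosomal pH before invoking protonophore effects. I expect no direct activation, and unchanged LysoTracker staining could still conceal a modest shift.

My handover will note that depletion is inferred, that GPN can recruit ER calcium, and that saturating agonist or nearly empty stores could erase the gain. The lower GPN peak is no reason to drop the autophagy experiment.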